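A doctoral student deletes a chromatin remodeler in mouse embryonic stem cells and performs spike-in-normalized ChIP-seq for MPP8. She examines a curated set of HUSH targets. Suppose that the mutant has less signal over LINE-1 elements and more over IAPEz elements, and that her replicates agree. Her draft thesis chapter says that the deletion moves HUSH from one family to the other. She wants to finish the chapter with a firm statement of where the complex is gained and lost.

Question 1. Do her data show that IAPEz elements gain HUSH?

Answer. They show only that these elements gain MPP8. This protein also binds outside HUSH, in association with KRAB zinc finger–TRIM28 complexes, and IAPEz elements can carry both kinds of complex. More independent binding can therefore outweigh a loss of HUSH. Curating the targets does not separate complexes that share an element, while spike-ins and replicates only confirm that the protein's signal changed. For now, she must call HUSH occupancy at TRIM28-bound sites unresolved.

Question 2. What should she measure and calculate?

Answer. The essential addition is ChIP-seq for the defining subunit, TASOR, alongside MPP8 in both wild-type and mutant cells. Endogenous tagging is preferable because TASOR antibodies perform poorly. She should divide wild-type peaks into those with both proteins and those with only MPP8. H3K9me3 is no substitute, as it misses many TASOR sites and marks many MPP8-only sites. She should then group targets by TRIM28 occupancy, repeat family and H3K9me3, never pooling LINE-1 with LTR elements, whose changes may offset each other. For every group and each subunit, she calculates log2(mutant/wild type) from normalized signal.

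Question 3. How should she interpret and check the outcome?

Answer. The TASOR ratio gives the direction for HUSH. If it is negative at IAPEz while the MPP8 ratio is positive, those elements lose HUSH and gain independently bound MPP8. If MPP8-only sites carrying TRIM28 also gain signal, that strengthens the case for an effect outside HUSH, although it does not prove that released MPP8 moves there. Her original reading would require TASOR to rise at IAPEz.

She should finish with immunoblots and co-immunoprecipitation, since normal subunit levels and association would support faulty targeting, and test LINE-1 ORF1 protein for loss of silencing. Evidence for the discrepancy is limited to one cell type and gives no numerical correction, so she needs the direct comparison in her own mutant.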